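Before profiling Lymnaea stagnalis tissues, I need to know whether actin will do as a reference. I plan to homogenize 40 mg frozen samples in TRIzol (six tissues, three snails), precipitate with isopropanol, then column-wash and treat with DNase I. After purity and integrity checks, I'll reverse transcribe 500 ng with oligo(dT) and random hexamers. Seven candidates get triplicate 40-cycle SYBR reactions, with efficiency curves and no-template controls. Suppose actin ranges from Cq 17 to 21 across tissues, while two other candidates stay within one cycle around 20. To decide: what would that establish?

SYBR fluorescence responds to any double-stranded product, so Cq reflects amplifiable template, whether cDNA or genomic DNA. With efficiencies near 100%, four cycles represent about a sixteenfold range in actin template, against at most twofold for the other candidates.

Surviving genomic DNA deserves consideration because no-template controls cannot detect it, and a constant background could make a gene look stable. If those two transcripts were absent altogether, however, DNA alone would have to give Cq 20. That takes roughly tens of thousands of copies, or tens of nanograms of snail DNA per well for a low-copy gene, comparable to the entire RNA input. After TRIzol and DNase, residual DNA would more plausibly appear around Cq 30 or later, contributing about 0.1%. A no-RT well would confirm this cheaply, particularly for a multicopy target, but contamination is an unlikely explanation.

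Mucus or pigment could also inhibit reactions in particular tissues and delay actin. That would generally delay the other candidates in the same cDNA too, and their steadiness argues against any shared effect approaching four cycles. Actin differences between muscular and other tissues are, by contrast, biologically expected.

The result would establish that actin, as measured by these primers, varies too much per unit of total RNA to serve as a reference across these six tissues, where it could distort comparisons by up to about sixteenfold. The geometric mean of the two steadier candidates is the better choice. Actin might still suit comparisons within one tissue, subject to separate validation.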